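## Late harvests can hide integration inhibition

In activated primary CD4+ T cells carrying a single-round HIV reporter, integrated copies per cell, measured by Alu-LTR qPCR, fall sharply between days 3 and 7 without drug. They stay stable with CX014442 at doses above its IC50. This drug is a LEDGIN, an integration inhibitor that also reduces expression from the remaining proviruses.

Waiting a week for unintegrated DNA to clear therefore shrinks the untreated reference and makes the drug look weaker than on day 3, even with an integration-specific assay. With imaging, which also counts unintegrated DNA, day 7 counts can rise with dose.

## Why untreated cultures lose signal

A likely explanation is that cells expressing even this single-round reporter are outgrown, while cells with silent proviruses keep pace. However, unintegrated DNA could instead inflate the early signal and then dilute away, while integration after drug washout sustains the treated signal.

## Measure on days 3 and 7

Run nested Alu-LTR qPCR, normalized to the single-copy gene CCR5, on both days, and report both dose-response curves. This costs a second harvest. Include uninfected cells and a control without Alu primers to estimate background, including signal from unintegrated DNA. Use background-corrected day 3 values as your working estimate of integration, although the two days have not been compared for accuracy.

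## Compare retention across doses

Before relying on a late harvest in primary cells, divide day 7 copies by day 3 copies in replicate cultures for vehicle and every dose, including the highest.

If the ratio differs with dose, do not read late counts as initial integration. This shows that timing matters, without identifying the cause. If ratios are similar and signals exceed background, day 7 serves as well as day 3, because normalizing to vehicle cancels the shared loss. Signals near background leave the question open.

## When waiting is right

The effect is established for CX014442 through day 7, although copies still fall below its IC50. With raltegravir, a conventional integration inhibitor, copies fall at most doses but stay fairly stable at a high dose, so check other drugs too.

Waiting is reasonable in the SupT1 cell line, where day 11 counts fall with dose as expected. Late Alu-LTR qPCR is also right for asking how many proviruses persist. To assess inhibition of integration in activated primary T cells, measure on day 3 and repeat on day 7.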